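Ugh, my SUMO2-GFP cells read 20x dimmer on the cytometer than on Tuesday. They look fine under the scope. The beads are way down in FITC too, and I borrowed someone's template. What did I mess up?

The borrowed template almost certainly loaded a lower FITC voltage or gain. Dim beads put the problem on the cytometer side, and your cells look normal under the scope, so they're very likely fine. On a PMT instrument, dropping from around 500 V to 350 V can cost you roughly that much signal.

Open Tuesday's experiment, or look in the FCS file's metadata, and compare the FITC setting with today's. Check that you're plotting the same parameter too, including area versus height, and that FITC means the same detector, usually the 488 nm laser with a 530/30 or similar filter. Turn off any inherited compensation, which could be subtracting signal from GFP.

Then restore Tuesday's settings, including scatter and threshold, and rerun the same beads. If their median comes back to within about 10 to 20% of Tuesday's, run your cells with a GFP-negative control and carry on. Make sure the gates sit on your populations, as the template's may be picking up debris.

If the beads stay dim with identical settings, look at their other channels. A drop across several, especially with broad peaks or an unsteady signal over time, suggests a bubble or partial clog. Check the sheath tank, prime, and run the facility's cleaning cycle, typically five to ten minutes of 10% bleach followed by water. If only FITC is down, someone may have swapped its filter. If all the blue laser channels stay low after cleaning, run the daily QC and ask the core to check laser power and alignment.

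I'd rerun today's samples rather than scale the numbers up, because dim cells may have dropped into the noise. The exception is a compensation error, which you can fix in the saved data. Keep the tubes on ice in the dark while you check, and once it's working, save your own template with a target bead median to match each session.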